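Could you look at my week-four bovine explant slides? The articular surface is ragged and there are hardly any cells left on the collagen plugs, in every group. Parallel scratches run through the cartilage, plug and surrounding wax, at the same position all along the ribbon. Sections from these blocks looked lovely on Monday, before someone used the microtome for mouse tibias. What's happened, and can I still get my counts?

From your description, the tibias almost certainly nicked the blade, which is now tearing the surface and stripping cells from the plugs. Scratches that cross bare wax in a fixed position come from cutting, so your counts should be recoverable from the blocks.

1. Fit a new blade, clean away bone debris, and check the clamps and clearance angle.
2. Cut a blank wax block. If it still scratches, inspect the holder's pressure plate.
3. Chill your blocks on wet ice, trim just past the scoring, and recut at your usual thickness onto charged slides.
4. Stain one section and compare it with Monday's before cutting the rest.

Don't count the damaged slides, as they'll read low. If little plug remains, use Monday's sections, provided the levels are comparable between groups.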